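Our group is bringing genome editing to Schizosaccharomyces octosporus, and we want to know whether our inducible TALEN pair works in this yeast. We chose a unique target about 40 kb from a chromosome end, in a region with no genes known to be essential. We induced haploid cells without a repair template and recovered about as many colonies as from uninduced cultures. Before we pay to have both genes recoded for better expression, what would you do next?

Hold off on recoding until you have measured cutting directly. In recombination-proficient S. pombe, a break near a dispensable end can leave almost all cells alive. The tip is lost, degradation proceeds roughly 20 kb inward, and a repeat recombines with another copy to supply a new end. That evidence is narrow and cannot be assumed to cover your species, so test it.

1. Search inward from the target, as far as the first likely essential gene, for repeats shared with chromosome ends in the same orientation relative to the telomere.
2. Sample active and inactive TALEN cultures during the first hours of induction. Run quantitative PCR across the target, normalized to an uncut locus. Efficient cutting with normal plating means that survival is the wrong readout.
3. Map several survivors by PCR over tens of kilobases inward, and sequence the junctions.

For a killing assay, place the same target between essential genes, away from flanking direct repeats, and verify that cutting there is lethal. Then divide induced by uninduced colonies and normalize to a no-site control. Consider recoding only if cutting itself proves weak.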